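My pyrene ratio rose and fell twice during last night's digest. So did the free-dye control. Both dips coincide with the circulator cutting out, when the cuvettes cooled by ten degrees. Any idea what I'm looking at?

You're almost certainly looking at a temperature artefact. Pyrene's photophysics and the polarity of its surroundings both depend on temperature, and since the free dye did the same thing when the circulator stopped, you don't need any change in the particles to explain it.

Check the direction, though. In water, I1/I3 normally rises on cooling, so a dip fits better if you plot I3/I1 or an excimer to monomer ratio. If yours is I1/I3, look at the raw spectra for an optical cause. Cuvettes can fog if they fall below the dew point, and the extra scatter can distort the ratio. A raised baseline would point to that, and dry air through the sample compartment would cure it.

To confirm, take the free dye and an enzyme-free particle sample down ten degrees and back in two or three steps, allowing five to ten minutes at each. Measure the temperature in a spare cuvette, because the bath reading won't tell you what the sample is doing. If the dips reappear and reverse, you have your answer within a couple of hours. If they don't, record a buffer blank while switching the circulator off and on, in case there is an electrical disturbance.

For last night's data, exclude both cold spells and their recovery periods. I wouldn't simply subtract the free-dye trace, since pyrene in a particle responds differently from pyrene in water. If the control returns to baseline, the remaining points can still show whether digestion occurred. The enzyme will also have slowed, perhaps by about half while cold, so take a rate only from the stretch before the first failure, or repeat the run.

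Before another overnight digest, check the circulator's water level, tubing, air vents and any timer, as low level and overheating are common reasons for cutting out. Top it up, cover the bath and leave a temperature logger in the spare cuvette.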